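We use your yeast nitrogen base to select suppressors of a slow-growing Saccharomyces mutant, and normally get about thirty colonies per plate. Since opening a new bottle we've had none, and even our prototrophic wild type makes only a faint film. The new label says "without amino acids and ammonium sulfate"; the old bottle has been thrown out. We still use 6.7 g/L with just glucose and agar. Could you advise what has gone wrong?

Your new plates almost certainly lack a nitrogen source. The 6.7 g/L recipe is for yeast nitrogen base that includes ammonium sulfate, which your old bottle presumably did. The faint film is consistent with growth on carried-over nitrogen.

The new bottle is fine to use. Per litre, use 1.7 g of it with 5 g ammonium sulfate, 20 g glucose and 20 g agar. Please don't keep it at 6.7 g, which gives about four times the intended salts and vitamins.

Streak your wild type on the corrected plates first, expecting good colonies in two to three days at 30°C. Then repeat the selections from fresh cultures, as the blank plates say nothing about your suppressor frequency.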